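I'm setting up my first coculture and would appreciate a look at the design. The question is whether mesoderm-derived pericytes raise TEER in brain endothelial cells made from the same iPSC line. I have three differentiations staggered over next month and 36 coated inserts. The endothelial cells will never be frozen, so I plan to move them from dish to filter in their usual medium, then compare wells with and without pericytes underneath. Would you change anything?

Freshly dissociated iPSC-derived brain endothelial cells suffer plating stress too, and it can cut their TEER roughly in half without visibly spoiling the monolayer. Pericytes can reverse that loss, so your design could make recovery look like barrier induction.

The essential change is to include the ROCK inhibitor Y-27632 at 10 µM for the first 24 hours. From each pooled harvest, seed four inserts with it and four without. The second set is worthwhile because little is known about how much donors differ.

Next day, refresh both compartments without the drug. Then place two inserts from each set above pericytes, at about one per five endothelial cells. Use endothelial medium throughout, and keep pericytes off the seeding surface.

Take daily readings for a week, converting them as (sample ohms − blank ohms) × membrane area. Compare peaks and persistence within each differentiation.

Claim enhancement only if cocultures exceed a strong, lasting monoculture that received the inhibitor. A benefit confined to the inhibitor-free set, ending near that monoculture's value, means the pericytes rescued stressed cells.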